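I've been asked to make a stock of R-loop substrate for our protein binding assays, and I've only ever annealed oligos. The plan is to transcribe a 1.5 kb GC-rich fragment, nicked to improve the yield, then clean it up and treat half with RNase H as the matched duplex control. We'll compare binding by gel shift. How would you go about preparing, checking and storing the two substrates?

I'd use untranscribed nicked DNA as your duplex control. A nick lets the displaced strand peel away and pair with itself, so RNase H may leave a folded flap and a single-stranded gap that your protein could bind. Keep the treated half to test hybrid dependence.

Make one batch and split it, after a small pilot, because only some molecules will form R-loops.

1. Nick the nontemplate strand just downstream of the promoter, with the fragment oriented to give G-rich RNA. Confirm nicking on a denaturing gel.
2. Transcribe about 2 µg per 50 µL with T7 polymerase (or whichever matches) and 0.5 mM each NTP for 30 minutes at 37°C. Skip any kit DNase step. Process the duplex control alongside, without polymerase.
3. Add NaCl to 0.5 M to protect hybrids, then digest free RNA with about 1 µg/mL RNase A for 15 minutes.
4. Treat with proteinase K, extract with phenol and chloroform, and exchange into RNase H buffer.
5. Incubate half with about 5 U RNase H per µg for 30 minutes at 37°C, and mock-treat the rest. Repurify both identically.
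6. Run both beside untranscribed DNA on 1% agarose, staining afterwards. Expect a slower species that S9.6 antibody supershifts. Losing the supershift after RNase H confirms hybrid removal only. Record the shifted fraction and match concentrations.
7. Store in 10 mM Tris pH 7.5, 50 mM NaCl and 0.1 mM EDTA, at 4°C for days or in single-use aliquots at −80°C. Recheck after thawing, and never heat and reanneal as you would oligos.

Your flap may simply reanneal. To check, digest some R-loop stock with RNase H and dilute S1 nuclease together. Cleavage beyond S1-only and untranscribed controls suggests gaps. If yields are low or protein shifts too small to resolve, use an annealed oligo R-loop.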